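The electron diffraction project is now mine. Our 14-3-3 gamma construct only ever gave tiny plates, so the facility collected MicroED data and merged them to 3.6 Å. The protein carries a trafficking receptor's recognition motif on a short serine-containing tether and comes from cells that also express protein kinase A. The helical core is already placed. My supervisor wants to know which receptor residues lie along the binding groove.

I cannot assume that the groove holds the receptor's site. The kinase may also phosphorylate a tether serine just ahead of the motif's arginines. Read backwards, that stretch resembles a normal site and could put its phosphate in the same pocket, from about five residues earlier. Electrons will not reveal the difference through side chains at this resolution, and a copied model would hide it.

First I will list every serine and threonine in the tail, marking arginines two or three positions away on either side. Then I will calculate maps without any peptide and check the crystallization recipe, since a lone peak could be sulfate.

The decisive work is connecting each groove to a folded domain. I will display the conserved C-terminal tryptophans of all nearby subunits, including symmetry mates, because tails often bind neighboring dimers. From each, I will measure the alpha carbon distance to the bound residue. A candidate n positions later reaches roughly 3.5 × n Å at most, so five positions allow about 18 Å and ten about 35 Å. Long distances exclude early candidates, while short ones still permit a loop. I therefore have to follow the density, count the residues it holds, and see which end of the groove it enters. An unbroken path too short for the intended count indicates a tether site.

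Next I will build every feasible candidate in both directions, refine them identically, and compare omit maps, connectivity, geometry and bulky side chains. Each groove gets its own verdict.

Mass spectrometry can count and locate phosphates, although it cannot say which one is bound. Replacing the tether serines with glycine or alanine and looking for changed density is stronger. Future tethers will contain neither serine nor threonine.

The consensus site remains my first hypothesis, since evidence for reversal is slight. If nothing separates the models, I will keep only the supported backbone and phosphate and call the assignment ambiguous.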